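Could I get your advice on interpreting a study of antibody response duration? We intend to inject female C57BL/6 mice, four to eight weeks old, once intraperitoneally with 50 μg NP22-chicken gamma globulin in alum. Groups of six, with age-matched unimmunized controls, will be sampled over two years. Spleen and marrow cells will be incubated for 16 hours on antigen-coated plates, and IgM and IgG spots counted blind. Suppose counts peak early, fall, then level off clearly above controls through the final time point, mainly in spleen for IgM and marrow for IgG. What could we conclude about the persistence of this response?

You could conclude that a single immunization with NP-CGG in alum produces antigen-specific IgM and IgG secreting populations that persist for two years, essentially the lifetime of a mouse, with IgM maintained mainly in spleen and IgG mainly in marrow.

The assay supports this because a 16-hour incubation without added stimulation detects cells that were already secreting antibody. Resting memory B cells need several days to differentiate. Age-matched controls account for natural antigen-binding IgM and any rise in background with age, and blind counting protects against scoring bias. A plateau that stays clearly above those controls across successive groups is also quite different from the fading tail of the early response, whose plasmablasts mostly live for days.

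One might wonder whether the lasting IgM is an artefact of such an artificial, densely haptenated protein. To undermine your conclusion, the antigen would have to generate spots that don't reflect a response to immunization. Dense hapten does favour binding by low-affinity IgM, but control cells meet the same coated plates, so the excess is still induced by the injection. High valency may also influence which B cells are recruited, but those cells and their persistence would be no less real. Whether an infection or a natural protein produces the same pattern is a separate question, and its answer would not change what happened in these mice.

The pattern is consistent with long-lived plasma cells of both isotypes, although the counts measure maintenance of the population and do not give the age of individual cells. I would report the peak, the time at which the decline levels off, and the plateau relative to controls for each isotype and organ, and describe the response as effectively lifelong for both IgM and IgG.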